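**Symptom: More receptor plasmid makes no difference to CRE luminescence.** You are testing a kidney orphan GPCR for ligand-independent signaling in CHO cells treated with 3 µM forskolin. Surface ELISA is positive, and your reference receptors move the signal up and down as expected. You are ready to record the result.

Recording "inactive" could miss a receptor whose Gs and Gi effects cancel, which working controls cannot exclude. Repeat the titration at zero, submaximal and high forskolin (try 0, 5 and 50 µM), dividing by identically treated empty vector. Low background favors Gs detection, and high background favors Gi. Reversal alone is thin evidence, so also disable each side. Pertussis toxin should uncover hidden stimulation, while Gαs/olf knockout should uncover hidden suppression, provided forskolin still gives a usable window. Until then, record "no net change at 3 µM".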